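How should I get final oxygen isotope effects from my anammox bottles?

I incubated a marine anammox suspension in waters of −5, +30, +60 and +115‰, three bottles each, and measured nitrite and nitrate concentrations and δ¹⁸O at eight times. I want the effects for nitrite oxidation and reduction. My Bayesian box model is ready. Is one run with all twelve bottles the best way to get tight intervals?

A global fit is the usual choice, but it forces agreement among bottles and so hides whether they disagree. Anammox cells can rapidly exchange nitrite oxygen with water. If that is imperfectly modelled, apparent isotope effects may slide by several per mil as enrichment rises, even with good fits. Your tight intervals would surround a blend of biased values.

Do twelve separate runs first. Represent exchange by k(δwater + εeq − δnitrite), fixing εeq at its abiotic value and fitting a biological addition to the measured abiotic k. Plot every estimate against δwater, including E = ⅔εoxidation + ⅓εwater, where εwater is the water incorporation effect. Combining those terms improves precision without guaranteeing accuracy.

Real effects are independent of the label, so go global only if you see no slopes. Otherwise, try several fixed common k values, and publish any persistent drift as model uncertainty. Also permit both signs and check that posteriors move from their priors.

This behaviour is not widely documented and its cause is unsettled, but your four waters let you test for it.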